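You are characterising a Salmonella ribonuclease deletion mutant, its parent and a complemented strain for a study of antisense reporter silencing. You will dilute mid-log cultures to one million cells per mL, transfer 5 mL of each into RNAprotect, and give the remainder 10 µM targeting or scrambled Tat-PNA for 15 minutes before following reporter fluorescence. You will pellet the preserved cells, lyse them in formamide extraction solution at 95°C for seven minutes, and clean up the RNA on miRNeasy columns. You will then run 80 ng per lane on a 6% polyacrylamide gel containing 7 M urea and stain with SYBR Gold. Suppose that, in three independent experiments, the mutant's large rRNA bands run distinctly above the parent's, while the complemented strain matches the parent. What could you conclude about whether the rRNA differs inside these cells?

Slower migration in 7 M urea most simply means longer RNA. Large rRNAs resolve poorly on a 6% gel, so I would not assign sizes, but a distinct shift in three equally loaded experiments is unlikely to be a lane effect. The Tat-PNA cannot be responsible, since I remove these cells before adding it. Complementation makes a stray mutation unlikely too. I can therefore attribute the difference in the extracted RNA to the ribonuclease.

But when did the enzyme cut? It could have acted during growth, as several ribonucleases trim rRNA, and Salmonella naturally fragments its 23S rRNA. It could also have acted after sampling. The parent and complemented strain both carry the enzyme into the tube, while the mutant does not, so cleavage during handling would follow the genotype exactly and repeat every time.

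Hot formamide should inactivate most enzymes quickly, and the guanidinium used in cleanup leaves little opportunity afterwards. That leaves the time before lysis, and my cultures go directly into RNAprotect, so their RNA is stabilised before they even reach the centrifuge. There is no lysozyme incubation or wash in plain buffer during which an active nuclease could work on released ribosomes. To mislead me, the enzyme would have to convert most of the parent's large rRNA into discrete shorter species under conditions that suppress it, and do so alike in three experiments. Stray digestion or heat damage would more probably give smears and variable partial products. Cutting during growth explains the pattern far better.

All three strains are also sampled at the same growth stage and density, with no conjugate present, so their treatment offers no other reason for the bands to differ.

I would conclude with good confidence that the deletion changes the rRNA inside the cells, most likely by leaving longer, incompletely processed forms. The gel does not identify the affected step, show that the enzyme acts directly or tell me whether silencing is altered, but the extraction as planned supports reporting a cellular difference.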